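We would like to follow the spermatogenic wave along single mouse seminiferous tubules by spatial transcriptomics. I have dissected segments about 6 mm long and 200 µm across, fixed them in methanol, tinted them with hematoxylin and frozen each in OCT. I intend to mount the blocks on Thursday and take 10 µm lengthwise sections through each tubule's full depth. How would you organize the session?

A map cut straight from those blocks could confuse depth with position along the wave. If a tubule froze sloping, one section passes through basal cells here and luminal cells there. Full-length sections number about (diameter − length × tan tilt)/thickness, so your possible 20 drop by half at 1° and vanish near 2°. Squaring the block face leaves that slope in place.

Move each tubule onto a surface the blade has made. Section a bed of blank OCT flat on the chuck, then lock the head angle and mark the chuck's orientation. Excavate the tubule cold, clearing the old OCT from its underside, and rest it on the bed with no gaps. Cover it with chilled OCT and freeze promptly without melting the bed. Back off the head, remount at your mark, equilibrate, and keep everything from the first tissue onward. Look for both ends within a few cuts.

RNA safety is only thinly supported, so before Thursday compare integrity in transferred and untouched spares, pooling two or three per extraction.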